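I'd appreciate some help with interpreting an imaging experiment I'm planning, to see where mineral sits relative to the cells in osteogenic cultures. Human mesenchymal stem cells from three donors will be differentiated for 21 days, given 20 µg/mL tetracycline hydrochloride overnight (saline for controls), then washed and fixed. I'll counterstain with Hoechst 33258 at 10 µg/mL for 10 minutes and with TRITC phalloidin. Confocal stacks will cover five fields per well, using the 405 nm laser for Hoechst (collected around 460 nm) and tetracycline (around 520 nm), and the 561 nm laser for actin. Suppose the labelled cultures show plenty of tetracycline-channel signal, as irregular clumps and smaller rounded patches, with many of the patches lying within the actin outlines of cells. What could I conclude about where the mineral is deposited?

Let's follow the tetracycline first. It binds accessible calcium mineral overnight, and some also enters cells. Washing, fixation and staining should remove most of the free drug while leaving the mineral-bound label, so retained cellular drug is probably a minor contributor.

Now we follow the light. The 405 nm laser excites both tetracycline and Hoechst. Although DNA-bound Hoechst peaks near 460 nm, its broad emission is still very roughly a quarter to a third of that peak at 520 nm. At 10 µg/mL the nuclei will be bright, while tetracycline is a fairly weak fluorophore, so this tail could easily match the mineral signal. Scanning the channels sequentially won't help, because the same laser excites both dyes each time. We therefore expect a rounded patch in the tetracycline channel inside each cell, which closely matches your description. The saline controls should show these patches too, provided they receive Hoechst and identical settings.

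Then we turn the image into a location. Mineral above or beneath a flat cell can fall within its actin outline, especially in projections. Axial resolution of roughly a micrometre or worse is comparable to the thickness of spread cytoplasm, so even genuine mineral could be misplaced.

We couldn't conclude that mineral is deposited inside cells. The rounded patches are most likely nuclei seen through Hoechst bleed-through, while irregular clumps that lack a matching 460 nm signal and are absent from saline controls are probably real mineral in the matrix. We should overlay the two channels, check the saline wells, and image tetracycline-labelled cultures without Hoechst, using a far-red nuclear stain if needed. Any patches that survive would need orthogonal views with a membrane marker before we called them intracellular.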